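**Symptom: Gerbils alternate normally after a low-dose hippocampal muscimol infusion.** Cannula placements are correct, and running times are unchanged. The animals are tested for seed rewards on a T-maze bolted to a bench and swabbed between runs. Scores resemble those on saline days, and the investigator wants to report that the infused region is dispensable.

The bolted maze keeps each arm's look and feel informative despite swabbing, so partly inactivated animals may compensate. Add a condition using a rotatable, symmetrical cross. Between sample and choice, turn it unpredictably by 90° or 180°, either way. Always start from room south, block north, and reward the room location opposite the sample. Give at least four infusion-free practice sessions, then compare muscimol with saline on both versions at equal delays. This remedy is borrowed from rats, so verify that saline-treated gerbils perform well above chance.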